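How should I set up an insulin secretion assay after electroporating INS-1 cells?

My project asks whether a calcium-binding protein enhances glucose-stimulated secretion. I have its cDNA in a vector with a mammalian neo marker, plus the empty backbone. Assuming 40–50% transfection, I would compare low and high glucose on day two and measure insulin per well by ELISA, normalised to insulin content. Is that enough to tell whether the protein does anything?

It could give you a false negative, so try a short G418 treatment alongside it. The precedent is the RBL-2H3 mast cell line, where a day of selection turns a half-expressing culture into one that is about nine-tenths expressing. Munc13-4 barely enhances bulk secretion there without selection, yet enhances it markedly with selection. Whether INS-1 cells behave similarly is unsettled.

Start with at least twice the usual cells, and plate both cDNA and backbone transfections as two sets. After 24 hours, put one set into 0.6 mg/ml G418. At 48 hours, record survival and the percentage expressing, then test equal viable numbers in replicate at both glucose concentrations.

As for the cause, the best guess is that the drug clears out untransfected cells whose secretion dilutes the effect. It might also favour high plasmid loads or increase expression within cells. Your pilot will show whether selection helps without telling you why. You can proceed regardless, but don't correct effect sizes just by the percentage positive.

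Poor enrichment calls for a dose titration or better delivery. Otherwise, keep G418 if you need it to see a clear difference from the matching control, and drop it if you don't.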